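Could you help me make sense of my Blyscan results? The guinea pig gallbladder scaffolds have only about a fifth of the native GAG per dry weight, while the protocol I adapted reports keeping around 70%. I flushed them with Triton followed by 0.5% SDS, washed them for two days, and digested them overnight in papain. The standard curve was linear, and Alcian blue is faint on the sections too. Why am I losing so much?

Most likely the SDS is stripping the GAG. Guinea pig gallbladder is so thin that conditions designed for thicker tissue can easily overtreat it, and two days of washing lets more leach out. The faint Alcian blue suggests the loss is real.

Next time, try 0.1% SDS, stopping as soon as the wall clears, alongside a batch given only 1% Triton. Follow both with DNase at about 50 U/ml in magnesium-containing buffer for two hours at 37°C, rinsing out the detergent first. Shorten the final wash to about 24 hours in cold PBS with frequent changes, and check that DNA and residual SDS remain acceptable.

To find the damaging step, assay pieces taken fresh, after Triton, after SDS and after washing. A large drop after Triton could partly reflect removal of cellular GAG and sulfated mucins, which inflate the native value. If your native sections stain mainly in the epithelium, use gently scraped wall as your baseline. Express GAG per starting wet weight too, since removing cells changes the dry weight, and check how the published 70% was calculated.

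If Triton alone leaves cells and dilute SDS still costs too much GAG, try 8 mM CHAPS followed by DNase. If flushing keeps the gallbladders distended, stretching might also add to the loss. That is uncertain in gallbladder, but you can check by cutting the tip off one fundus so it drains freely and seeing whether it keeps more GAG.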